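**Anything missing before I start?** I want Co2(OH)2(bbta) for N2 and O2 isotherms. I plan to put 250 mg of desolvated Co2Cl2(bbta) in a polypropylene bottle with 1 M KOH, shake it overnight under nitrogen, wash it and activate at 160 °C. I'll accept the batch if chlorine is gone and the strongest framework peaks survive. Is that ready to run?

**Best answer:** You're going straight to a harsh condition on the assumption that harder means more complete. Many steps have an optimum, past which unwanted effects dominate. A cryogenic impact mill, for example, can grind root less finely at top speed than at moderate speed, possibly because each blow is cut short.

Your top speed is the KOH. It can give significant Co(OH)2, probably by pulling cobalt off the linker, even with air excluded. A contaminated batch could meet both your criteria and still give low uptake per gram, making the framework look worse than it is.

I'd switch to a generous excess of weak base. Use 250 mL of 1 M aqueous ammonia for 24 hours at room temperature, three times over with fresh solution. Follow with three days of daily water changes. Other labs have had mixed results on this point, so check for yourself: look for Co(OH)2 near 19°, 32.5° and 38° 2θ with Cu Kα, and add CHN analysis, because cobalt fluorescence can hide weak peaks.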